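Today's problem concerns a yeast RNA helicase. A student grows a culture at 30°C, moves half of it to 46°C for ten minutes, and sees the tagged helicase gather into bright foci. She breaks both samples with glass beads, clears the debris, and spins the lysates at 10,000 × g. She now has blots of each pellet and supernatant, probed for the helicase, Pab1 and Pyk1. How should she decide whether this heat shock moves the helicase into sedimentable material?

Divide the helicase's pellet signal by its supernatant signal, correcting for the share of each fraction loaded, and compare that ratio with the one from unstressed cells. A reproducible rise answers her question, provided Pyk1 stays soluble. If Pyk1 pellets too, she should look for unbroken cells.

Some of you will ask whether the foci could have dissolved in the tube. That is a real concern after mild heat, around 37°C, when a protein can form foci and still be missing from a pellet that contains Pab1. There you would also crosslink half of each culture before lysis, with 1% formaldehyde for an hour on ice followed by 0.1 M glycine.

But look at her temperature. Her only stress was 46°C, and severe heat makes granules sturdy enough to survive this preparation. She is making no claim about gentler conditions, so the native blots she already has will serve. She should quantify them and repeat with independent cultures. If she later wants to call the foci stress granules, she will need to show colocalization with a marker.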